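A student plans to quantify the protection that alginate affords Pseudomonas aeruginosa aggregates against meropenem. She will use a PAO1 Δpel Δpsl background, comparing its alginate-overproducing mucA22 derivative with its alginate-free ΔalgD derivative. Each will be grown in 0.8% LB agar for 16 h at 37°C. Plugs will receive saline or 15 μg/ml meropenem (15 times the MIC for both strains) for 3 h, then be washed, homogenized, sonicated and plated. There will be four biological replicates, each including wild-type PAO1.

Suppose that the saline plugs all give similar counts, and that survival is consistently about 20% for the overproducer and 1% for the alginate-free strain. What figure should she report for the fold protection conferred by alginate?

She should report about 20-fold protection, since 20% survival divided by 1% is 20. Each fraction is measured against that strain's own saline plugs, and the similar saline counts argue against a difference in growth or recovery. The matched MICs mean that both strains face the same effective dose, and neither makes Pel or Psl. The mucA22 allele does affect genes beyond alginate synthesis, so she should describe the figure as the advantage of the alginate overproducer over the alginate-free strain, at 15 μg/ml for 3 h. Ideally she would calculate the ratio within each of the four replicates and give the geometric mean with its confidence interval.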